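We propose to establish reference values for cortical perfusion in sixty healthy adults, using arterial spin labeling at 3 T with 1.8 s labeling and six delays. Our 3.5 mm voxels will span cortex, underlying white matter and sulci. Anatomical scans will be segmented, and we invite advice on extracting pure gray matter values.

Review: Sulci make it tempting to treat part of each voxel as contributing nothing. Whatever a model forbids, its remaining parameters must explain. Free energy curves fitted with noise fixed at sampling error, for instance, turn spuriously wiggly to accommodate the leftover mismatch.

Here, labeled water reaches sulcal cerebrospinal fluid (CSF) even at routine delays. The customary two-tissue regression credits it to gray matter, so your reference values would run high.

Include CSF from the outset, since omission adds roughly 10% in cortex and 30% in choroid plexus. At each delay, regress the difference signal on gray matter, white matter and CSF fractions in 5×5 neighborhoods, then fit kinetics to the gray matter coefficient. The CSF coefficient contains arterial signal too, so don't report it as blood–CSF exchange.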